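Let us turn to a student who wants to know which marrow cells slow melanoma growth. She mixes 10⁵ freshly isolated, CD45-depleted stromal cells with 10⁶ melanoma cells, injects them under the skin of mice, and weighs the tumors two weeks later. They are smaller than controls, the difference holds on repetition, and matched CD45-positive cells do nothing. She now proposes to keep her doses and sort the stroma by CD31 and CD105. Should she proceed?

Ordinarily we keep the dose and start sorting, which can mislead when the stroma equals or outnumbers the tumor cells. Suppression can be obvious at one per ten, small at parity, and lost at double, so a negative result at those high ratios calls for fewer stromal cells. Laboratories disagree here, and you should check your own dose against tumor-only controls.

Now look at her numbers. She is already at one per ten, with a reproducible, specific effect. Excess stroma is not concealing it, and she should sort as planned.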